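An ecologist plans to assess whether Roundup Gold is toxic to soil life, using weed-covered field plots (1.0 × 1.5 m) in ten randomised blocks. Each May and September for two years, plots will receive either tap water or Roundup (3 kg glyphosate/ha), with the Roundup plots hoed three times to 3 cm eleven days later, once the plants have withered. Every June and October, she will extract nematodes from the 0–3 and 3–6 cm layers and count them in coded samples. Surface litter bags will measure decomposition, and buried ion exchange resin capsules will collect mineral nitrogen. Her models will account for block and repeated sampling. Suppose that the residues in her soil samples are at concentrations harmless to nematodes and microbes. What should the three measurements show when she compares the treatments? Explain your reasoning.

Imagine she finds clear differences and wrongly reports toxicity, despite sound blocking and coded counts. Working backwards, the step her water control misses is vegetation removal. Those plots keep living weeds and undisturbed soil, while the Roundup plots are repeatedly killed off and hoed.

That is very likely to matter, because she samples only weeks later and hoes the entire upper sampling layer. Root feeders lose their hosts, microbes lose root exudates, the bare surface dries, and plant nitrogen uptake largely stops. Dead roots may briefly boost bacterial-feeding nematodes and soften the decline, but this is unlikely to offset four rounds of lost plant growth.

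Even with harmless residues, I would expect the Roundup plots to have fewer nematodes, especially at 0–3 cm, slower decomposition in the drier surface bags, and more mineral nitrogen on the resins, mainly nitrate. The nitrogen prediction is firmest, while decomposition depends most on weather. None of these differences would demonstrate toxicity. She should add water-sprayed plots whose weeds are killed mechanically and left in place, with identical hoeing. Compared with those, harmless Roundup should make little difference to any of the three measurements.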